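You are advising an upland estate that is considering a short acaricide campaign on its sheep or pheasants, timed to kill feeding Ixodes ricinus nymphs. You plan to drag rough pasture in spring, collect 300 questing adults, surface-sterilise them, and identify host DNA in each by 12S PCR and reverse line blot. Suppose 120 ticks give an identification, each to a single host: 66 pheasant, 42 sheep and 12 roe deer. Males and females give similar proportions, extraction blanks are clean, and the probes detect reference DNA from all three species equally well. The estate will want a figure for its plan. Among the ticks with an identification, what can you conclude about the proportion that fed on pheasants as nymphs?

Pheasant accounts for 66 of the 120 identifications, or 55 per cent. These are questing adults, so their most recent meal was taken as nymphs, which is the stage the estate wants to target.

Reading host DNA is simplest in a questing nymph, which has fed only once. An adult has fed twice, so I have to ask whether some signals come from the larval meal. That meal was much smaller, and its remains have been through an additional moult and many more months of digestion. Does finding just one host tell me which meal I am seeing? Two hosts would appear only if the tick changed species and both traces amplified. Here 60 per cent of ticks yielded neither meal. The lack of mixtures is mildly reassuring, but a tick could still reveal its first host while its second goes undetected.

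Whether that happens is an empirical matter that these results cannot settle. In ticks fed known blood, the larval host is sometimes the only one recovered from the adult. The evidence is limited and differs between laboratories, so I have no correction to apply. Testing adults reared on different hosts at each stage would show how this assay behaves.

Clean blanks and equal probes support the species names, but give no date for the meal. A tick that fed first on pheasant and then on sheep could be among the 66.

I would report 55 per cent as the pheasant share of detected meals, with stage unresolved, and give no nymphal percentage. The estate should base its choice on nymphs collected directly from sheep and pheasants, allowing for host abundance. I am confident that the adult data alone cannot supply its figure.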